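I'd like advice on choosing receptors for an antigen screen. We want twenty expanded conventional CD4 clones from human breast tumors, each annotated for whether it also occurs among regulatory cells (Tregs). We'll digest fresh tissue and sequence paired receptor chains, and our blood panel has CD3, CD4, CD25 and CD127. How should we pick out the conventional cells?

Your panel's labels were worked out in one setting and will be applied in another. There, a trusted marker can collect populations that nobody tested it against. In stool from short bowel patients, for instance, genes taken to signal a bile acid pathway appear without its products, probably supplied by other bacteria.

Your vulnerable marker is CD127, which suggests conventional identity in blood. Relying on it could put Treg-like receptors on your shortlist.

Evidence from a few breast tumors shows that CD25+CD127+ cells can resemble activated Tregs. They also take part in much of the clone sharing with Tregs, so calling them conventional can inflate your overlap annotations.

Index-sort all CD4 T cells, recording each cell's staining alongside its transcriptome and receptor. Keep CD25-negative, CD25+CD127-low and CD25+CD127+ cells separate, and compare FOXP3, CCR8, LAYN and CTLA4 within each tumor. Draw your twenty from CD25-negative cells lacking that program, and list their sharing with each other group separately.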